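A measurement named after one contributor still collects all the others.

The residue of detergent-extracted cells is used to follow proteins bound to microtubules. Yet dismantling the microtubules increases the motor protein dynein in that residue, probably because it moves to the nuclear envelope, which also survives extraction.

Similarly, coral eggs fertilised in sperm-permeable containers are counted as matings between colonies. When fertilisation is low, all of it can come from the parent's own sperm, even though sealed controls show none. Both totals have an overlooked second source.

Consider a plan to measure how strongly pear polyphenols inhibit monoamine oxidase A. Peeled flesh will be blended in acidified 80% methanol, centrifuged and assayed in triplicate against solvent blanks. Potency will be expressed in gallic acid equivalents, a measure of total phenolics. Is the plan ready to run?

The enzyme meets everything that dissolves, so any other inhibitor will be credited to polyphenols. The supernatant corresponds to the cell residue, and dissolved protein to the nuclear envelope or the parent's sperm. Whereas the envelope probably hides binding, an extra inhibitor would tend to exaggerate potency.

In apple, this extraction retains thaumatin-like protein, which runs near 33 kDa, and the isolated protein fraction inhibits the enzyme. Pear is only a suspect, but the plan needs a check. Run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE and stain with Coomassie. If protein appears, separate it by non-denaturing gel filtration, confirm that the polyphenol pools lack the band, and remeasure their phenolics. Then assay the crude extract, protein fraction and pools against matched blanks.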